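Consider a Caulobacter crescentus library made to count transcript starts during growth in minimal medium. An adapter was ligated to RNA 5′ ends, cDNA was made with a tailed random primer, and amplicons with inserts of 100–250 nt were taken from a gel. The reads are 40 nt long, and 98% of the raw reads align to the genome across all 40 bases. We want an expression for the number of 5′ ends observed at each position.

A read of length R from an insert of length L contains max(0, R − L) bases beyond the insert. Gels can let through inserts with L < R, whose adapter tails defeat end-to-end alignment. Such libraries need trimming or prefix matching, followed by counting by length.

Here, however, 98% of raw reads align throughout, so inserts appreciably shorter than R are rare and ordinary counting holds. Each read represents one end, shared among its n equally good locations. Therefore C(x, s) = Σ 1/n, summed over alignments whose 5′ base lies at position x on strand s.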